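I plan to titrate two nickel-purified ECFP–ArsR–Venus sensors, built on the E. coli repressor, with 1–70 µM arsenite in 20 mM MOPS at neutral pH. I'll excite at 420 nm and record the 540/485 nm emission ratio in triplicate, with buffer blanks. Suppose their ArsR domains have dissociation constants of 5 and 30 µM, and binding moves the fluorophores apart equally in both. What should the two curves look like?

I'll follow the arsenite first. At neutral pH it is mostly uncharged arsenous acid, which MOPS does not appreciably bind, and fresh solutions oxidise too slowly to matter during a titration. The sensor itself removes some from solution, but shifting the tighter curve noticeably would take micromolar binding sites. At a few tenths of a micromolar protein, ample for fluorescence, added and free arsenite are nearly equal.

Next it must bind ArsR's cysteines, which could oxidise or retain nickel during purification. An inactive fraction would mainly add constant fluorescence and shrink the response. Flattening the curves would require most sites to be lost, and given the binding you stipulate, I have no reason to assume that.

Binding then separates the fluorophores, so Venus emission at 540 nm falls and ECFP emission at 485 nm rises. Because the denominator changes, the ratio isn't exactly linear in occupancy. If the donor brightened by an illustrative 10%, the apparent midpoints would be about 4.5 and 27 µM. That is a small shift, and it preserves the sixfold difference.

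Occupancy is concentration divided by the sum of concentration and dissociation constant. At 1, 5, 30 and 70 µM, I get about 17%, 50%, 86% and 93% for the tighter sensor, and 3%, 14%, 50% and 70% for the weaker one.

So I expect two falling, approximately hyperbolic curves, sigmoidal on a logarithmic axis, from a similar arsenite-free ratio towards the same lower limit. The 5 µM sensor should drop steeply and nearly level off. The 30 µM sensor should stay above it and still be falling at 70 µM, having made about three quarters as much change. Its plateau should therefore be fitted, since the last point will not represent saturation.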